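A cancer biologist who sees dark patches in a fluorescent gelatin coating naturally assumes that cells digested it. But some treated cells tear the coating off the glass, probably by pulling harder, and the tears get scored as digestion. Material that has merely moved can pass for material destroyed.

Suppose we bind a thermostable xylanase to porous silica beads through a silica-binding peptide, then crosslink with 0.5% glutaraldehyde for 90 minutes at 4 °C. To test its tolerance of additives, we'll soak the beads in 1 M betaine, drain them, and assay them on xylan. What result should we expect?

Here too, a reversibly held layer meets a new stress, and whatever lets go will be counted as destroyed. The enzyme is our gelatin, although it would be released chemically, with no pulling. I'd suspect a fall in activity, wrongly blamed on poor tolerance.

On zeolite, such a short, cold treatment needs about 10% glutaraldehyde, and 0.5% leaves roughly half as much bound activity after betaine. Too little crosslinker is the larger risk. Silica beads need their own check, so compare 0.5%, 3% and 10% with uncrosslinked beads. Give each three five-minute rounds in 1 M betaine at pH 6, assay both beads and liquid, and choose the lowest concentration that keeps the enzyme active and out of the liquid.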